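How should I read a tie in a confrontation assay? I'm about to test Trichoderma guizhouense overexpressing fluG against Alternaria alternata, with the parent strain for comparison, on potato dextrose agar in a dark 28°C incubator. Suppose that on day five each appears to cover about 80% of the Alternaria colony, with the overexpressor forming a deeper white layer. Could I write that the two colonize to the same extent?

The usual first move is to run a statistical test on the percentages and call the strains equal if nothing shows up. But those numbers describe only area. In this very system, the strain with thicker aerial growth can colonize more heavily while appearing to cover the same ground. The evidence is thin, so check on your own plates, and use image analysis in case your eye misses a small coverage difference.

Photograph three or four plates per strain five days after adding Trichoderma. Then harvest each whole Alternaria colony, leaving the overlying Trichoderma in the sample, and extract the DNA. Count Trichoderma copies per colony by absolute qPCR, using specific primers in a validated assay with known standards. Keep spare plates, because this destroys the cultures.

Extra copies needn't all represent living hyphae, since spores and dead cells contain DNA too. If higher counts coincide with sporulation, repeat with an earlier harvest before crediting hyphae. Until you have the counts, write only that surface coverage was similar, and hold back the claim of equal colonization.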